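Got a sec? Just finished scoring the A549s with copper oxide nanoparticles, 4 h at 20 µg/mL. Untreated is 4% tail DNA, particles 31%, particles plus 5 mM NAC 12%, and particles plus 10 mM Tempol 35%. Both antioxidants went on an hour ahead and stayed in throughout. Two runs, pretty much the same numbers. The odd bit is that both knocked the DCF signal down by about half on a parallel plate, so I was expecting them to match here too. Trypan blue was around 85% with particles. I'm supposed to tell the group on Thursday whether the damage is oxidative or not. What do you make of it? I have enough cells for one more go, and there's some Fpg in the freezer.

It may well be oxidative, but these data don't prove it. NAC also binds copper, while Tempol converts superoxide to peroxide, which copper can use to break DNA. Tempol at 10 mM may also be damaging by itself and hiding any protection, though such effects vary with compound and cell type. DCF is too nonspecific to settle this.

For the last run:

- Score all conditions with Fpg and buffer alone, including potassium bromate as a positive control. Extra Fpg sites with particles would support oxidation.
- Include each antioxidant alone for the full 5 hours, and particles with 1 mM Tempol. If Tempol alone gives tails, your 35% doesn't argue against oxidation.
- Add a 10 µg/mL particle dose to leave headroom for Fpg, and wash well, since residual particles can interfere with it.

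Without that result, I'd say on Thursday that the damage is reduced by NAC, consistent with either oxidation or copper chelation by NAC.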